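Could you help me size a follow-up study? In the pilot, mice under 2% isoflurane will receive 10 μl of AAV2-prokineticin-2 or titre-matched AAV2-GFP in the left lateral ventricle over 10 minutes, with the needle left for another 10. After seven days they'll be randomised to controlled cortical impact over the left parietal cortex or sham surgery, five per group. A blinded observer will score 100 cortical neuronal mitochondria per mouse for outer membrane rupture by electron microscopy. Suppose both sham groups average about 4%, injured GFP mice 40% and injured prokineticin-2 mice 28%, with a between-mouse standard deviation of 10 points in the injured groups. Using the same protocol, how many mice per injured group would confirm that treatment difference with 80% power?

Let's imagine the follow-up fails with perfect-looking shams, and work backwards. Did we overlook counting noise? Scoring 100 mitochondria gives roughly five points of binomial error, but that is already inside our between-mouse standard deviation of 10, so we needn't add it again.

Could the vector have underdelivered? Ventricular AAV2 reaches cortex poorly and seven days is early, which shams wouldn't reveal. But a secreted product can spread, and the pilot effect already includes those limitations. We should check expression, though an unchanged protocol needs no correction for it.

The likeliest explanation would be a lucky pilot. With five per group, our 12-point difference has a standard error of about 6.3, so the true effect could well be smaller. That affects which difference we choose to target, while the calculation itself holds.

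For the stated difference, we have a standardised effect of 1.2. At two-sided 5% significance and 80% power, we get 2 × (2.8/1.2)², or about 11, rising to 12 for a t-test. So we need 12 analysable mice per injured group, and should enrol about 14 to cover losses. If we also wanted to detect an eight-point benefit, we would need about 26 per group.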